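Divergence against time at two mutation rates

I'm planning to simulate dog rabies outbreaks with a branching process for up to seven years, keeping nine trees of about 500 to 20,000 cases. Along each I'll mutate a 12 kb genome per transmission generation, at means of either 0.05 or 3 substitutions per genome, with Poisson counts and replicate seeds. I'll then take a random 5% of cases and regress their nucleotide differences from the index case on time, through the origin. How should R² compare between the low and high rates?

The comparison depends on how many substitutions accumulate relative to their scatter. Taking a rabies generation as roughly 25 days, seven years is about 100 generations. A late case then carries about 5 substitutions at the low rate and 300 at the high rate, with Poisson standard deviations of about 2.2 and 17, or 45% and 6% of the mean. Variation in the number of generations by a given date adds roughly 10% at both rates, which limits the high-rate fit without erasing its advantage.

Could the high rate saturate the genome? Three hundred hits across 12,000 sites is 2.5%, so repeat hits hide only about 2% of the changes. You would need many times more divergence for appreciable curvature.

Sampling 5% leaves about 25 to 1,000 cases. Because selection is random and each case is compared directly with the index, unsampled ancestors still contribute all their mutations. Thinning makes R² less precise, especially in the smallest trees, but has little systematic effect. Shared ancestry adds variation too, since one early mutation can shift a whole clade. Neither is likely to bridge a sixtyfold difference in rate.

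You should see clearly higher and more consistent R² at 3 substitutions per generation. Regression through the origin normally reports uncentred R², which flatters both fits. On that definition, I would roughly expect 0.95–0.99 at the high rate and 0.5–0.85 at the low rate for outbreaks lasting several years. Short outbreaks will do worse at the low rate, with many cases still identical to the index. Centred R² would be lower, particularly at the low rate, but the ordering should hold: a tight line at 3, and a scattered, stepped pattern that varies between seeds at 0.05.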